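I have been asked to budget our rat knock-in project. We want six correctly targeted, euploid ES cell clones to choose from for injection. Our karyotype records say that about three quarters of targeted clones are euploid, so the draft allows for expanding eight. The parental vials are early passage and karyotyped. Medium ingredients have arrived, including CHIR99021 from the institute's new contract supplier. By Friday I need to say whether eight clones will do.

A euploidy rate arises from cells dividing in a particular medium, with some chance of missegregating chromosomes at each division. Our three quarters therefore belongs to the old CHIR99021. Another supplier's product, even at comparable stated purity, can double aneuploidy or worse in about a week without visibly affecting the cultures. Nobody knows how common that is, so I need a fresh measurement before I promise a number.

First, I will leave the parental stock frozen and secure some old inhibitor, reordering if necessary. I will divide one karyotyped vial between two media that differ only in inhibitor source, and repeat with a second thaw if we can spare it. Both halves get at least three passages of about 48 hours.

Next, I will have the slides coded and score about 55 G-banded metaphases per culture, noting which chromosomes change. That gives about 80% power for a 25-point fall, whereas twenty would show only something gross.

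With euploid fractions p and metaphase counts n, my approximate 95% interval for the fall is (p_old − p_new) ± 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new]. I will fix the largest tolerable fall beforehand. We adopt the product only if the upper limit is below that and euploidy meets our injection threshold. If the answer is unclear, I score more. If the product fails, we target unexposed cells in the old one.

Then I can budget. Assuming clone yield follows bulk euploidy, I need 6/p targeted clones on average, using the fresh p for whichever medium we choose. At 0.75 that is eight, at 0.5 it is twelve, and at 0.3 it is twenty. I will add spares for bad luck, log supplier and lot with each karyotype, and karyotype the chosen clones before injection.

On Friday I will report that eight is provisional until the slides are read.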